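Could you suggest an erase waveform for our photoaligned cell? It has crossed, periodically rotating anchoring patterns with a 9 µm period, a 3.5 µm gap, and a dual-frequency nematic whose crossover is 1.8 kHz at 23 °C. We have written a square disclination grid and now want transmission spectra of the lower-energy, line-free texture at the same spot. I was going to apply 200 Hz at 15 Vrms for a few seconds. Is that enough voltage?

Change the frequency program before you consider more voltage. At 200 Hz the bulk will stand upright, but an energy barrier separates your two textures, and pieces of grid can reappear once the field is gone. Your spectra would then mix both states.

Start at 5 kHz and 8 Vrms, and lower the frequency to 1 kHz over tens of seconds without changing the amplitude. The passage through 1.8 kHz matters most, because the director fluctuates strongly there and disrupts the network. Watch for the lines breaking up. If some survive, go more slowly or add a little voltage. Stay at 1 kHz until the cell is mostly vertical and shows no lines, then switch off.

Let the cell relax before taking spectra, and examine the spot without polarizers as well as with them. An occasional boundary between shifted domains is acceptable, but a patch of periodic grid means you should erase again. The best sweep speed has not been established, so confirm your settings over several cycles of writing and erasing.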